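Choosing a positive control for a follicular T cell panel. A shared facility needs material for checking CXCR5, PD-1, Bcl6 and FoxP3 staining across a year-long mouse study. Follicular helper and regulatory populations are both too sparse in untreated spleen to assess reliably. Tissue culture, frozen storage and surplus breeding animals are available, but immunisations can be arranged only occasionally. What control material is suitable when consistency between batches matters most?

I would use one large, cryopreserved batch of cells from immunised mice. A single immunisation session can supply the whole year, and the cells will include real Tfh and Tfr populations alongside internal negatives.

1. Immunise five or six mice of the study strain intraperitoneally with about 2 × 10^8 sheep red blood cells and collect spleens on day 7 or 8. Draining nodes 7 to 10 days after protein in adjuvant also work, but yield fewer cells.
2. Dissociate mechanically, since enzymes can reduce CXCR5 staining. Check each mouse and pool the good responders.
3. Freeze 5 to 10 million cells per vial in 90% FBS with 10% DMSO, cooling at about 1°C per minute, and store in liquid nitrogen. Make about 50% more vials than you expect to need.
4. Compare a test thaw with the fresh result, because freezing can reduce CXCR5 signal. If needed, rest cells for an hour or two at 37°C, then keep that interval constant.
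5. Stain one vial with every batch, using a fixable viability dye and the same transcription factor buffer kit. Set acceptance ranges for frequency and staining intensity from three to five independent thaws.

Gate CXCR5-high, PD-1-high CD4 cells, confirm that they have more Bcl6 than naive cells, and divide them by FoxP3. Aim for at least a few hundred Tfr events. If the panel allows, B cells provide a bright CXCR5 reference and germinal centre B cells do the same for Bcl6.

Peyer's patches from surplus breeders are the best alternative when you cannot immunise, as they have ongoing germinal centres. They vary between animals and survive freezing less well, so pool and test them before banking. Cultured Tfr-like cells are a further fallback: naive CD4 cells activated for 3.5 days with TGF-β, anti-IFN-γ and anti-IL-4 can express all four markers. Add no IL-2, which suppresses CXCR5, and check a test thaw against node cells, since intensities may differ.

Run calibration beads too, and compare old and new antibody lots on the same thaw, so you can separate instrument drift from reagent changes.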